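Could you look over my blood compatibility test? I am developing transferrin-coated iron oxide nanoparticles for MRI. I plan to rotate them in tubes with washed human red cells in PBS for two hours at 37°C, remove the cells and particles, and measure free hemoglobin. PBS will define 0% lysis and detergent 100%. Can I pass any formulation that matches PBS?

Not yet. Human red cells reportedly lyse in PBS alone in a microplate assay, apparently less with bovine serum albumin (BSA). If your coating similarly lowers background, it could hide particle damage.

Run both PBS and BSA tubes, initially matching BSA to the coating protein's molarity. If PBS reads higher, test a second inert protein, and use BSA as zero only if they agree. Otherwise report both baselines, and call borderline formulations hemolytic only if lysis rises with dose or is specifically inhibited. Hold any pass until those tubes are read.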